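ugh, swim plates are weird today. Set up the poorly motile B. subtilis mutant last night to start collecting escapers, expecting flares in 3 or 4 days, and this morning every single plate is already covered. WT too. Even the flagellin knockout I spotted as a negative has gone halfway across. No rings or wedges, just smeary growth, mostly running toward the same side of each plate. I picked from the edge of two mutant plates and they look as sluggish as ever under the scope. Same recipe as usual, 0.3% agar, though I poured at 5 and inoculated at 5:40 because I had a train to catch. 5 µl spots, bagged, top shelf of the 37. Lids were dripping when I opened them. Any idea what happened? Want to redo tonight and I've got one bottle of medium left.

Your plates were almost certainly too wet. Forty minutes after pouring, then bagged at 37, they would have had a surface film that carried the cells along, and a slightly tilted shelf would explain the shared direction. The flagellin knockout spreading shows this wasn't swimming, and your sluggish edge picks agree, so toss the plates and those picks.

B. subtilis can also slide without flagella if your strain makes surfactin, but drying helps with that too. Weak or poorly mixed agar is less likely. Tilt an old plate before binning it: liquid running over a firm gel means moisture, while the whole gel flowing means it never set properly.

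For tonight:

1. Melt the bottle completely, swirl well and cool to about 50°C to limit condensation. Pour about 25 ml per plate on a level bench, unstacked.
2. Let them set for at least an hour, preferably two, then dry with lids off in the hood for about 15 minutes. There should be no free liquid on the agar or lids.
3. Inoculate with a toothpick from a fresh colony, stabbing halfway into the agar. Use a different colony for each mutant plate so your escapers are independent. If you need liquid, use 1 to 2 µl and let it soak in.
4. Incubate lid up on a shelf you've checked is level, in a loosely covered box. Add a damp towel after the first night if they start drying out. Using 30°C is also fine if the mutant's defect holds there.
5. Put WT and the knockout on their own plate, and hold back half the plates uninoculated, since this is your last bottle.

Tomorrow, WT should have spread through the agar and the knockout should still be at the stab. If the knockout smears again, dry the spares for another 15 minutes and retry. And if you're racing for the train again, just pour tonight, leave them lidded on the bench, and inoculate in the morning.

If you later sequence escapers, include both parents and edge isolates from two independent WT lines kept swimming equally long (once you have more medium, restab their edges as plates fill). Soft agar can select mutations even in WT, so genes hit in both backgrounds are probably plate adaptations. Look for a shared pathway among the remaining changes.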